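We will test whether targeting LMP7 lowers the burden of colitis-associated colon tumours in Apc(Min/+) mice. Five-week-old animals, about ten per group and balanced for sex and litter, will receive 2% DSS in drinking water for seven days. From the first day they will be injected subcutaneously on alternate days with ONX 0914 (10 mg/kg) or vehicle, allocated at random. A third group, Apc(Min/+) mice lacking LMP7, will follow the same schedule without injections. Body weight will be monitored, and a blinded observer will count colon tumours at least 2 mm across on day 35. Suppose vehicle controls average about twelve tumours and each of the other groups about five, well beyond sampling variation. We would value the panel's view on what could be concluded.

Let's begin with what the count responds to. A tumour scores if it starts, survives and reaches 2 mm by day 35, and in these mice DSS-driven inflammation strongly promotes that process. Now we imagine that LMP7 has no role inside tumour cells at all. Could we still get twelve versus five? We could, because the drug is present from the first day, the knockout is lifelong, and reducing immunoproteasome activity can dampen colitis.

That mechanism is plausible and could account for the whole difference. But we asked whether targeting LMP7 lowers colitis-associated tumour burden, and preventing tumours by softening the colitis is one way of doing exactly that. It would undermine only a further claim about direct antitumour action. A true artefact would arise if both groups simply drank much less DSS, but we have little reason to expect that from both a drug and a gene deletion, and weighing the bottles would check it.

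Next we ask whether the interventions could mislead us separately. ONX 0914 can also inhibit other immunoproteasome subunits, and the knockouts are spared injection stress. However, the randomised drug comparison is matched for injections, while the knockout involves no drug. We would need two unrelated artefacts, each removing more than half the tumours, which is much less likely than a shared dependence on LMP7.

So we can conclude that ONX 0914 treatment and LMP7 deficiency each reduce the number of colon tumours at least 2 mm across by roughly 60% in this model, supporting LMP7 as a target for preventing colitis-associated tumours. Reduced inflammation may well be the route, and the count could reflect fewer tumours starting or slower growth. If we later want to claim an effect on established tumours, we should start dosing after the colitis has subsided and tumours have formed.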